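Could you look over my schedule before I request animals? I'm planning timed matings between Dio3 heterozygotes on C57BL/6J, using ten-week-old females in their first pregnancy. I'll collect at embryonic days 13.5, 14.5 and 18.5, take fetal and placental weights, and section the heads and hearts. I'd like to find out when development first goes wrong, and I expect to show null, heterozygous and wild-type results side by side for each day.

A quick reading of that figure would say early growth is normal, and it would be wrong. At days 13.5–14.5 in this cross, the genotypes weigh the same because all are undersized, with heavy placentas. Some of the wild types also have palate and heart defects. Altered thyroid hormone exposure may contribute, though that remains a hypothesis.

Here is what I would do.

1. Add wild-type × wild-type pregnancies for all three days, mated alongside your intercrosses. Use ten-week-old first-time mothers and age-matched males from your colony, ideally your heterozygotes' siblings.
2. Give their fetuses a fourth column, never merged with the intercross wild types.
3. Test fetal genotype within litters, and compare crosses using litter means. Keep mating windows short.
4. Analyze each day on its own, because the intercross fetuses become the heavier ones by day 18.5, nulls only marginally.
5. Section all four groups, including near term, and plot defects against weight.

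Put the wild-type breeders on this animal request, and lay out the figure with both baselines.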